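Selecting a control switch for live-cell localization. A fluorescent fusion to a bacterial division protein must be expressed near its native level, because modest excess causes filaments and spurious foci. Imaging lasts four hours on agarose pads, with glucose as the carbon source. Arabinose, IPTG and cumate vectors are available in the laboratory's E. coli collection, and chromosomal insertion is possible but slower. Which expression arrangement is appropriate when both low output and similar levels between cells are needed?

Use cumate with a single chromosomal copy and constitutive CymR. It gives graded induction in glucose, and integration removes the copy number variation that produces filamenting outliers.

1. If the vector carries the evolved CymR^AM, restore Ser110 and Ala171, keeping the P_CymRC promoter. Its substitutions can raise leak and narrow the titration range on plasmids. The benefit at single copy is uncertain, so check both after integration.
2. Pilot on a low-copy plasmid while integrating, trying 0 to 200 µM cumate. Weaken the ribosome binding site if leak alone is excessive.
3. Choose a dose by immunoblotting against the native protein and confirming normal cell lengths. Any remaining native copy counts toward the total.
4. Preinduce for at least five generations, and include the same cumate concentration in the pads.

IPTG in a lacY deletion strain with lacIq is a good alternative. Avoid arabinose, which is repressed by glucose and patchy at low doses. If you don't need switching and the fusion is fully functional, tagging the native locus is best.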